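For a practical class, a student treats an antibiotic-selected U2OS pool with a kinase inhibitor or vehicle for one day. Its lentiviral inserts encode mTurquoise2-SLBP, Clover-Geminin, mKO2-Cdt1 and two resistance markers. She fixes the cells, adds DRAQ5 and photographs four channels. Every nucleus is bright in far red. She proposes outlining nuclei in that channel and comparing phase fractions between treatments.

1. When does a far-red nuclear label raise concern in such cells?

It does so when it is H1-Maroon1, stably expressed from lentivirus, which limited evidence links to impaired U2OS proliferation.

2. Could her label have slowed growth?

It could not. Her far-red signal comes from a DNA dye added after fixation, and her inserts encode no histone fusion.

3. How should she proceed?

She should segment on DRAQ5 as planned, subtract background, assign phases from the three reporters, and compare the fractions across replicate treated and vehicle wells.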